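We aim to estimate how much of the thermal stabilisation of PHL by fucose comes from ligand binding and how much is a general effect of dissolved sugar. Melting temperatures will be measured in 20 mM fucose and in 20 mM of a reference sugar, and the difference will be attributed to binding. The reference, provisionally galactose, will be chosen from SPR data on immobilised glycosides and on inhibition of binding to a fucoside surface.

The subtraction requires a reference that leaves PHL unoccupied. Galactose will be excluded: despite looking inactive in both SPR formats, it binds separate pockets with a Kd near 1 mM and would fill about 95% of them.

Before any melts, we will titrate alternative free sugars into PHL by isothermal titration calorimetry, with matched buffers, dilution blanks and a fucose control. Flat runs will be repeated at another temperature. We will adopt a reference only if its occupancy, 20/(Kd + 20) with Kd in mM, is negligible or binding is undetectable through 20 mM.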